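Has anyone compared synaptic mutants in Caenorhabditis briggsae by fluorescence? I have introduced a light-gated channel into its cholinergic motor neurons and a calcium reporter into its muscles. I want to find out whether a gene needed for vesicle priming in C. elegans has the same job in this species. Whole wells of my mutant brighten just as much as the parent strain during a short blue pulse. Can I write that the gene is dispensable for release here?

Not yet, because C. elegans priming mutants can give that very result while releasing almost nothing. Their muscle probably compensates with greater excitability. They give themselves away by tiring sooner under continuous light, so test endurance in your animals.

Start with about 1,000 worms per well and three independent cultures or more. Record resting fluorescence, then stimulate for around 120 seconds. Correct for the blue-light offset, and check that no-retinal controls show no response. Express each trace as ΔF(t)/ΔF(peak), and plot the mutant minus the parent. A curve that goes negative after the peak indicates faster fatigue. Summarise it by averaging each normalised trace late in the stimulus, and watch for small or late peaks, which can imitate good endurance.

The evidence comes from a few C. elegans alleles, so transfer to your species is an assumption. Try a 90–120 second window, adjust it in a pilot with a known release mutant if you have one, and freeze it before testing new cultures. Attributing any fatigue specifically to priming will require electrophysiology.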